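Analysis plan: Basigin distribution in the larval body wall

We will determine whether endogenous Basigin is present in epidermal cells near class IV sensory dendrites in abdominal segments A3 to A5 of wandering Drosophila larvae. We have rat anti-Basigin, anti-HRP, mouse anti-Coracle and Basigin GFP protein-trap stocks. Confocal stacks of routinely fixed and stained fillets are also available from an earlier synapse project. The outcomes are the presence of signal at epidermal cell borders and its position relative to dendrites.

Epidermal outcomes will be scored in new fillets exposed to primary antibody before fixation. The archived stacks are unsuitable because fixing first can abolish specific epidermal staining while sparing neurons and neuromuscular junctions. Neither structure will count as a positive control for the epidermis.

Samples will be prepared as follows.

1. Freshly dissected, unfixed fillets will receive rat anti-Basigin for 15 minutes at room temperature, initially at 1:100 in detergent-free saline.
2. They will be rinsed in PBS three times, for 3 minutes each.
3. They will immediately be fixed in 4% paraformaldehyde for 18 minutes at room temperature with gentle shaking.
4. Washing, permeabilization and blocking will use Tween-20, provisionally at 0.3%. The antibody reportedly requires it instead of Triton X-100, but this substitution cannot replace step 1.
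5. Anti-HRP will be added to mark dendrites, and anti-Coracle to mark septate junctions and sites of dendrite enclosure.
6. Secondary incubation, washing and mounting will follow, all without Triton.

Each batch will include fixed-first and no-primary fillets, imaged with the same settings. Dilution will be optimized on epidermal signal. We will score borders and dendrite segments against the no-primary background, expecting labeling at borders and along some segments, overlapping Coracle.

Because antibodies can cluster proteins on living cells and tags can shift localization, we will seek agreement between staining and independent protein traps. Signal along dendrites could come from either cell type, so we will express tagged Basigin only in the epidermis to assess its contribution. Epidermal knockdown will provide a further specificity test.

Conclusions will cover accessible surface Basigin only, as intracellular pools will be missed. Support for the procedure is qualitative and limited to one antibody, and epitope masking remains an unproven explanation. Any replacement antibody will first be tested in both staining orders with both detergents.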